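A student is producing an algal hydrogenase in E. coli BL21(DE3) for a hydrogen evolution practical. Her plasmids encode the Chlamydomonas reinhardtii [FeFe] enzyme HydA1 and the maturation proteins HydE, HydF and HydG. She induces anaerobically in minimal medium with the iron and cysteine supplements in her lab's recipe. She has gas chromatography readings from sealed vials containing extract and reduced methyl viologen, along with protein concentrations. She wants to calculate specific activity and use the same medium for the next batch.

Hydrogen in the vial comes from enzyme with a completed active site, so the rate reflects both protein production and metal loading.

For a [NiFe] enzyme with one nickel per complex, minimum nickel demand in µM equals yield in mg/L divided by mass in kDa. BL21 imports nickel poorly, so that figure cannot predict the best supplement. Labs find different optima, and one must check doses from 1 to at least 100 µM in one's own strain.

HydA1, however, is an [FeFe] enzyme. Neither it nor its three maturation proteins uses nickel. The demand is zero, and the ordinary calculation follows.

1. Calibration converts each peak area into µmol of H2 in the injected sample.
2. Multiplying by headspace volume divided by injection volume gives the amount in the headspace.
3. While reduced viologen is plentiful, that amount rises linearly, so its slope is the rate in µmol/min.
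4. Rate scales with the extract added, so U/mg = (sample slope − blank slope)/mg protein.

She can report that value and keep her medium as it is.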